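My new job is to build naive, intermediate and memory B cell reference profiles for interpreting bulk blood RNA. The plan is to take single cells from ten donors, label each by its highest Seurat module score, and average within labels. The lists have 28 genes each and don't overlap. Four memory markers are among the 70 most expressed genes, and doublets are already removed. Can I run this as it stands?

Everything rests on a contest between similar candidates that also differ in an irrelevant quantity. If that quantity enters the score, even a modest contribution can change the winner. I remember this from brain MRI, where an effect of fibre spreading can be assigned to the wrong tissue change because differences in myelin density ride along with it.

My stowaway is transcript abundance. Those four markers sit near the ceiling of Seurat's broad top bin, so their controls will be too weak. The memory score could rise enough to capture naive and intermediate cells. My "memory" profile would then be a mixture, distorting every bulk estimate built on it.

So I'll replace the scoring first. Distinct lists still carry distinct offsets under binning, which makes Adjusted Neighborhood Scoring the proper default. I'll pool the donors, rank genes by mean log-normalized expression and exclude markers in the top 50. Each survivor gets the 100 consecutive non-signature genes that best match its mean. I'll label on the average marker-minus-control difference, checking that no signature wins in every independently identified group before I build the profiles.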